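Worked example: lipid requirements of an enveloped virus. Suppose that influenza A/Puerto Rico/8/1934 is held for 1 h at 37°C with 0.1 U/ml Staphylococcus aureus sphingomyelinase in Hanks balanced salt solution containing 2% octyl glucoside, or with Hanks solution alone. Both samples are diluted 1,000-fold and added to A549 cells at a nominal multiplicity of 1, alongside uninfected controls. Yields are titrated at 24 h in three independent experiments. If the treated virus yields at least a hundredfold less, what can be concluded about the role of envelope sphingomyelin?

The treated virus receives two things that the control lacks: sphingomyelinase and octyl glucoside. With a molecular mass of about 292, octyl glucoside at 2% is approximately 68 mM, around three times its critical micelle concentration of 20 to 25 mM. Such concentrations are used to dissolve influenza envelopes and extract their glycoproteins. An hour at 37°C should therefore destroy infectivity by well over a hundredfold without any enzyme.

The 1,000-fold dilution lowers the detergent to 0.002%, which is unlikely to harm A549 cells, but it does not undo the damage. Lipids and proteins may reassociate as the detergent is diluted, yet they will not rebuild infectious virions to any useful extent. The nominal multiplicity of 1 describes the virus before treatment, and the actual infectious dose will be far lower. Uninfected controls cannot reveal this problem.

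Another possibility is that lipid digestion removes haemagglutinin, so that an attachment defect is mistaken for a lipid requirement. Sphingomyelinase is not a protease, however, and converting sphingomyelin to ceramide should leave this transmembrane protein anchored in the bilayer. Loss sufficient to explain a hundredfold fall is unlikely from the enzyme alone. Haemagglutinin will indeed be separated from the viral cores here, but by the detergent.

Nothing can be concluded about the role of envelope sphingomyelin, because the same result is expected whether it matters or not. The experiment should be repeated with sphingomyelinase in detergent-free Hanks solution containing magnesium and calcium, since the enzyme can act on intact membranes. Suitable comparisons are matched enzyme buffer and inactive enzyme, with confirmation of sphingomyelin hydrolysis and particle integrity. A detergent-only sample would demonstrate the present confound, but would leave too little infectivity for any additional enzyme effect to be measured.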